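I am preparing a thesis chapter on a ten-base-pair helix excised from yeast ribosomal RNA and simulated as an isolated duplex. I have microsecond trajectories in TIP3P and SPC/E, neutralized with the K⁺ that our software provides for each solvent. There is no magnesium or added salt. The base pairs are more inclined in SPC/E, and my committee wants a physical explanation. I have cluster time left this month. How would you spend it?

Your software most likely supplied two different potassium models, so an analysis of hydration alone could credit water for their effect. The one for SPC/E generally puts more cations against the backbone and into the major groove, although both boxes are neutral.

Spend the time completing a grid of two waters by two ion sets, with replicates. The mismatched cells are only controls. Use identical ion numbers and box dimensions, since a much larger box can roughly halve contacts under neutralizing conditions.

Fill each cell with the mean inclination of the six inner pairs. Put waters in rows and ion sets in columns. The difference between column averages measures the ion effect, and the difference between row averages measures the water effect. If the column difference varies between rows beyond noise, the two interact.

Make a second grid of bound K⁺, counting ions up to the first minimum in nearest-RNA-atom distance, around 3.5 Å. If both grids vary mainly by column, you have your explanation. I expect that, but on slim evidence. Do not extend the conclusion to the folded, magnesium-bound ribosome.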